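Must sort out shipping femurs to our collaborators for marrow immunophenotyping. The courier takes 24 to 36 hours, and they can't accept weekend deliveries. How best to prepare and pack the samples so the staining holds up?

I'll send intact femurs in cold medium at 2 to 8 °C, dispatched Monday or Tuesday so that a day's delay still misses the weekend. Marrow generally holds up well inside the bone for 24 to 36 hours. I'll harvest as close to pickup as possible, check for holidays, and confirm that they can stain on arrival.

I need to remove the muscle, keep both ends of each bone intact, and put each mouse's femurs in a labeled 5 mL tube nearly filled with cold RPMI or IMDM containing 2% FBS, 10 to 25 mM HEPES and pen/strep. The sealed tubes go in a leakproof bag with absorbent, inside a foam shipper rated for 48 hours. Freezing is the main avoidable risk, so I'll use refrigerated gel packs next to the samples, with any frozen packs behind a layer of padding, and no dry ice. I'll add a temperature logger, confirm the shipping classification with our safety office, and email the sample list and tracking number.

At their end, they should flush or spin out the marrow into cold PBS with 2% FBS and 2 mM EDTA, filter it, and include a viability dye. They should use Fc block unless staining CD16/32 for progenitors, in which case that antibody goes on first. Neutrophils deteriorate earliest and markers such as CD62L and CD115 can fall, so controls must travel in the same box as the experimental bones.

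Before the real shipment, I'll stain one femur from a spare mouse fresh and the other after 36 hours in the packed box, looking for viability above roughly 80% and similar population frequencies. If a key population suffers, I'll stain here with a fixable viability dye, fix in 1 to 2% formaldehyde for 15 minutes, wash, and ship cold and dark with compensation controls. If scheduling is the obstacle, marrow frozen in 90% FBS and 10% DMSO can go on dry ice, at the cost of most granulocytes.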